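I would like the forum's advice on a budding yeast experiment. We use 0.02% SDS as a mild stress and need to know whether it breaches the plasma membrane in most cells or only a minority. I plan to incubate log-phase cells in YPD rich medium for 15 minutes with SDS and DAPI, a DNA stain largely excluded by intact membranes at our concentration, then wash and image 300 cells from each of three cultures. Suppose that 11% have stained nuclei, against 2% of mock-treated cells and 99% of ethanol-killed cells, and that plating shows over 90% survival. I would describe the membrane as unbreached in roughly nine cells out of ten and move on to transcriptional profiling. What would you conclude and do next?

The recorded 11% counts nuclei bright enough to score after washing. For a cell to be counted, its membrane must open and stay open long enough to admit a visible amount of DAPI. The intended claim concerns only whether it opened.

Failure of the stain in YPD, or loss during washing, looks unlikely given 99% staining of ethanol-killed cells handled alike. Selective disappearance of lysed cells could also lower the count, but survival above 90% leaves little room for that.

Duration is harder to dismiss. Ethanol-killed cells are permanently open, so they say nothing about sensitivity to brief wounds. Having DAPI present throughout helps, but a small hole closing within seconds may admit too little to see. It is general cell biology, rather than a deduction from these data, that membrane wounds are rapidly repaired, commonly in response to calcium entry, and YPD supplies some calcium. Most cells could therefore be breached, reseal, remain dark and form colonies. Plating cannot distinguish this from no injury. Indeed, the nine-point rise in staining is compatible with the assay detecting mainly cells that die.

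The two readings separate if repair is hindered. Unbreached cells should still exclude dye, whereas cells that depend on resealing should fill with it. Chelating calcium is a simple way to attempt this, although chelation might itself make cells leaky, which has to be measured.

The supported conclusion for now is that about nine cells in ten show no sustained permeability. Widespread transient breaching is unproven, but it is a substantial risk, and it would change whether the transcriptional profile is read as a wound response.

Before profiling, repeat the 15-minute SDS and DAPI exposure with and without EGTA, pH-matched and in excess over the medium's calcium, alongside an EGTA-only culture. If most cells stain only with the combination, the favoured reading becomes widespread breaching with rapid repair, though sensitization to SDS would remain possible. If staining stays near 11%, the minority interpretation is considerably stronger. The word “unbreached” should be withheld until that comparison is in.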